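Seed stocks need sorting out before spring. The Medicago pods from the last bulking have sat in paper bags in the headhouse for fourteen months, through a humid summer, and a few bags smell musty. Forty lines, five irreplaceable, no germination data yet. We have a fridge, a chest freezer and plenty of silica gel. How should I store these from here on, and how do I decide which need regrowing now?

Get everything dry now, then thresh, test and freeze. Medicago seed is hard-coated and long-lived, so most lines have probably survived, but chilling it damp would add to any damage.

Move the bags to an air-conditioned room and separate the musty ones. Thresh those last, in a hood or wearing a dust mask, cleaning up between lines. Discard the pod debris and any soft or moldy seed, and look for insect holes. Put the seed in labeled paper envelopes in an airtight box with about an equal weight of silica gel for two to three weeks. A cheap hygrometer inside should settle at around 15 to 25% humidity or a little lower.

Split each line into a working packet for the fridge and a reserve for the freezer, both in airtight jars with some indicating gel. Always let jars reach room temperature before opening, so moisture doesn't condense on the seed.

While the bulk dries, test 25 to 50 seeds per line, or ten if scarce, starting with the irreplaceable and musty lots. Scarify with fine sandpaper, surface sterilize, imbibe, and give them three days at 4°C on water agar, followed by about 20°C in the dark. Count at two and seven days. Seeds that haven't swollen are still hard, so scarify them again before scoring.

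Above about 85% germination, just store the line and retest in five years. Between 70 and 85%, put it in the next routine bulking. Regrow now if it is below 70%, gives slow or abnormal seedlings, or is down to about 100 seeds.

I'd regrow the five irreplaceable lines regardless, by potting up five to ten test seedlings of each, and send some of the fresh seed to another lab. Never sow all of a remaining stock at once. If one germinates badly, try another small batch with the coats peeled off after imbibition, on sterile half-strength MS with 1% sucrose.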